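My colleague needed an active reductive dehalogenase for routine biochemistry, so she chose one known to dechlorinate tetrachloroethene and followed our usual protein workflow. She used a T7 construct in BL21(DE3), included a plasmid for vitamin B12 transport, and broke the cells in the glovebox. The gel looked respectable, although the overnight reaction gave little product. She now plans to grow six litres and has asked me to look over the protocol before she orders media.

I would change the expression system before increasing the volume. A gel counts protein whether or not it contains cobalamin and both [4Fe-4S] clusters, and T7 expression in BL21(DE3) can yield very little working enzyme. Among stock strains, start with trc in DH5α, which can give several times more activity even without added transport genes. If she can obtain a strain engineered for iron-sulfur assembly, she should try that first, as it may do much better still.

1. Move the dehalogenase gene behind trc and transform DH5α. This is the largest expected gain.
2. Add btuCEDFB on high-copy pRSFDuet, using compatible origins and markers. Its T7 promoters are no reason to keep a DE3 host, because it can approximately double cobalt loading and activity in DH5α. Stray transcription from many copies may suffice, though that is unconfirmed.
3. Grow aerobically in rich medium and add 1 µM hydroxocobalamin at OD600 0.4–0.6.
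4. At 0.8–1.0, chill, purge with nitrogen, and add iron and cysteine. Induce overnight at 15 °C with 1 mM IPTG, and exclude oxygen from then on.
5. Assay lysates on tetrachloroethene with titanium(III) citrate and methyl viologen. Compare both hosts carrying identical plasmids, and compare the helper with empty vector. Rank by product per amount of cells. These controls matter because the host advantage is not established across enzymes.
6. Fix the host using this known enzyme before trying uncharacterized ones, since a weak system can hide real substrates.
7. Purify the enzyme and measure its cofactors. Full loading is one cobalt, eight irons and eight acid-labile sulfides. Calculate occupancy as moles of cobalt divided by moles of enzyme.
8. Divide specific activity by occupancy. If the quotient holds steady across conditions, loading probably explains their differences.

She should repeat the occupancy measurement for every new enzyme, because one protocol can leave one protein mostly loaded and another mostly empty.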